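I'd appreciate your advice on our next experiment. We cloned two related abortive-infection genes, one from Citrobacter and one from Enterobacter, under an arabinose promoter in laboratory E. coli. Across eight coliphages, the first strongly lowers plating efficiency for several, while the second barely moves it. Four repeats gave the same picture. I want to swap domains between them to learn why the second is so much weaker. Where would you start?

I would first establish that it is weaker, by measuring liquid replication of all eight phages on both strains. Your second gene could reduce each burst substantially and still allow plaques, in all four repeats.

1. Induce both strains and a vector control identically, verify equal growth, and match their exponential-phase densities.
2. Infect at about 0.005 phage per cell, adding the same dose to medium alone as the input.
3. Shake for around three hours. Pilot each phage so that the control rises at least a hundredfold without plateauing.
4. Remove the cells and titer on a single permissive strain without either gene.
5. Compute R = final titer / input titer and log10(vector R / defense R), with the mean and uncertainty from three or more biological replicates.

Compare the genes within each phage, alongside plating. If both suppress replication similarly, your swaps would be mapping a difference specific to the plate assay. Evidence that liquid shows stronger, more repeatable protection is limited to one gene family, so this comparison also checks it for yours.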